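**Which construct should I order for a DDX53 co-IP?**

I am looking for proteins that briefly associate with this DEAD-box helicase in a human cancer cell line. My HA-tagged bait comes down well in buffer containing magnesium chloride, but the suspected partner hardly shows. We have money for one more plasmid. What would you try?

**Best answer:** Stay with full-length wild type. The tempting motif II E→Q mutant traps Vasa complexes, but elsewhere it can lose partners despite clamping RNA. Try stalling turnover by swapping magnesium for 1 mM EDTA in lysis and washes, without ATP, unless your complex needs divalent metals. This is only lightly tested, so run 5 mM magnesium acetate alongside, with and without ATP or AMP-PNP. Nucleotide helps some partners bind and evicts others. Pick whichever gives the best partner-to-bait signal above your negative control.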